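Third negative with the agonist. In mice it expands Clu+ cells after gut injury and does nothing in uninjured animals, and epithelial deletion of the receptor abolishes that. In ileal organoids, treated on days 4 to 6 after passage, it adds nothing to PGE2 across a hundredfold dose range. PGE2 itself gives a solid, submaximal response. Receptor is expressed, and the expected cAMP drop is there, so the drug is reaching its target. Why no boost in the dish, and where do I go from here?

My best bet is that you're dosing too late, so your organoids behave like the uninjured mouse. YAP, which drives the Clu+ state, is active for roughly 72 hours after passage, then declines. A drug that only sustains it has little to work on by day 4, while PGE2 still works, so that control can't exclude a false negative.

I'd stop titrating. Add agonist on day 1, refresh with or without PGE2 on day 2 and harvest on day 3, alongside an equally long late treatment, each with age-matched controls. Your agonist may not need this window, so check: stain untreated organoids for nuclear YAP daily through day 4, and include 500 µM melatonin as a reference enhancer. Alternatively, irradiate established organoids, piloting 2 to 6 Gy with its own YAP time course.

Next, PGE2 may be the wrong partner. It acts largely through EP4 and raised cAMP, so your agonist could be opposing it while helping by another route. Run vehicle, agonist, PGE2 and both, and count Clu+ cells at 24, 48 and 72 hours, since bulk qPCR can miss a small population. A gain only early or after damage points to context, while a gain only without PGE2 suggests interference.

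The drug could also preserve or expand Clu+ cells, which rich medium can mask. Test that by pulsing with PGE2, washing out, then giving agonist in reduced EGF and following Clu+ numbers, EdU and regrowth after replating.

If all that is flat, suspect a missing stromal or immune signal, which your epithelial deletion doesn't exclude. Try low-dose TGF-beta 1 or fibroblast coculture, or fall back on crypts from injured mice treated in vivo. Confirm any hit in receptor-null organoids.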